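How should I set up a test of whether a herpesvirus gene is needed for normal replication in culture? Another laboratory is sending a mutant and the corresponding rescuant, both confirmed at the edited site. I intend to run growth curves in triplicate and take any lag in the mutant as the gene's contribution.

Start by sequencing the entire genome of each stock you will use. Two such viruses can have the proper alleles at the edited site and still be separated by a dozen or so protein-changing mutations. Triplicates would simply reproduce any lag those cause.

Compare both read sets against the same reference, looking for near-fixed variants outside the edit that only one virus carries. Run your curves, but describe a lag as the gene's contribution only after the genomes otherwise agree or independently made, sequenced mutants lag too.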